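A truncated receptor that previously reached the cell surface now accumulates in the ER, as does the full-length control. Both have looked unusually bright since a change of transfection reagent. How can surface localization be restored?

My best bet is overexpression. The new reagent is probably delivering more DNA and saturating ER folding or export, which would explain both the brightness and the retention of your full-length control.

1. Titrate the receptor plasmid to one half, one fifth and one tenth of the current amount, keeping total DNA constant with empty vector. Include the old reagent if you have any.
2. Examine cells at 18 to 24 hours, before much protein accumulates.
3. Stain live cells on ice with an antibody against an extracellular epitope, since a bright ER can hide a normal surface signal.

For a quick check, compare dim and bright cells on your existing slides. Surface localization in the dim ones strongly supports overload. If the receptor needs a partner subunit for export, cotransfecting it may also help.

If even dim cells show retention, reagent toxicity is the next suspect, particularly if they look rounded or vacuolated. Use less reagent, transfect at 70 to 80% confluence and change the medium after four to six hours.

Should neither adjustment work, return to the old reagent or use a weaker or inducible promoter. There is no reason to redesign the truncation, as it has already shown that it can reach the surface.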